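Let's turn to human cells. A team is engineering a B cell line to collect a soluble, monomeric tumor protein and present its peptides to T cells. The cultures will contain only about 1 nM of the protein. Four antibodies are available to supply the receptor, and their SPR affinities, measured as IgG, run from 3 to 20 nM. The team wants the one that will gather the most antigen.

You might pick the 3 nM antibody, but its lead may vanish or reverse in a membrane receptor. The evidence is slim and comes from mouse cells, so test it here. Put all four receptors into the B cell line and compare equally expressing cells. Titrate antigen, keeping washes brief and uniform, and express the background-corrected signal at 1 nM as a fraction of saturation. Then time the loss of labeled antigen under excess unlabeled competitor. Pick the receptor with the highest occupancy, backed by slow release, whatever SPR said.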